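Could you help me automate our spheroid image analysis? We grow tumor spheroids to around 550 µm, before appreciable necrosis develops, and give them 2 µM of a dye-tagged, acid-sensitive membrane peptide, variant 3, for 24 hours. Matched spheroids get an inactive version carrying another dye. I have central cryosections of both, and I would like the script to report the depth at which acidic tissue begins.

Most people would first fit a decay from the surface and use it to correct for poor penetration. That curve has the wrong shape for this pH-low insertion peptide (pHLIP). By 24 hours, the core should far outshine the rim, probably because acid-inserted molecules remain and accumulate.

Build the script around a profile that falls and then rises.

1. Keep only equatorial sections, subtract background, and average in 20 µm shells.
2. Measure the moderately bright outer 50 µm. The control labels it too, so treat it as adsorption.
3. Adjust for the dyes with S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are active and control intensities at depth d.
4. Search the active profile for a minimum near 50-100 µm, letting its position vary.
5. Report where the signal climbs beyond that minimum without a matching control increase.

Inspect the curves yourself, because support for this shape is limited to one colorectal line. Do not assume it for brief labeling, other variants, or small or necrotic spheroids.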